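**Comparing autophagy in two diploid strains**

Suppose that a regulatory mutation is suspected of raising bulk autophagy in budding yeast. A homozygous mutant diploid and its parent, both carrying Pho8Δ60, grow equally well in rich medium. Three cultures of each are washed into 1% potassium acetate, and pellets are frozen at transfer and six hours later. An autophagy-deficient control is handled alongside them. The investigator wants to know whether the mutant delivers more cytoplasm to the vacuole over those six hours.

Most workers would begin by measuring phosphatase activity per unit of protein and comparing the gains over the interval. For these samples, that is sufficient.

The comparison needs more care when cells multiply during the experiment. Growth then dilutes the activated reporter, and in a simple model the signal above background settles at flux × doubling time / ln 2. In rich medium, this can leave an active mutant indistinguishable from its parent, even at equal growth rates. Such cultures warrant a 4–8 hour arrest with 200 mM hydroxyurea before the mutant is called inactive.

Potassium acetate alone supplies no nitrogen, so cells transferred into it largely stop proliferating. The reporter therefore accumulates without help, and the ordinary procedure applies.

1. Thaw the pellets on ice and break the cells with glass beads in cold assay-compatible buffer, treating all samples alike.
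2. Clear the debris and determine the protein concentration of each lysate.
3. Measure alkaline phosphatase activity with the usual substrate. Include a reagent blank, and keep both incubation time and lysate amount within the linear range.
4. Subtract the blank, then divide by reaction time and protein amount to obtain specific activity.
5. Subtract each culture's value at transfer from its six-hour value.
6. Verify that the parent shows a clear gain and that the autophagy-deficient control shows little or none.
7. Compare the mean gains, counting each independent culture as one replicate, and give a confidence interval for the difference.

A reproducibly larger gain in the mutant supports increased bulk autophagy in acetate. Similar gains mean that no enhancement was detected, and the interval shows how large an effect could have been missed. Either outcome can be reported without a drug arrest. The conclusion applies to the condition tested, since behavior during growth in rich medium is a separate question.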